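A label adds matter to a molecule, and that matter can prevent normal contacts or introduce unwanted ones.

In the parasite Toxoplasma, fitting a kinase with a fluorescent protein and a destruction tag can reduce gliding, probably through bulk. Destroying the already weakened kinase has no further effect on gliding, which disguises its role.

Likewise, a probe designed to catch a small molecule's RNA targets can collect irrelevant RNA when it carries a capture tag from the start. The tag or its linker probably binds RNA, burying the real target in background.

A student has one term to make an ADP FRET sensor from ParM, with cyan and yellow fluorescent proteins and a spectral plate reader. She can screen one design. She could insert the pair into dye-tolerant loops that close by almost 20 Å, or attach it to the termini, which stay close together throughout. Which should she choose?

Her first option places large additions on parts that must work, where they are liable to alter the behaviour under study.

| Case | Addition | Probable effect | False conclusion |
|---|---|---|---|
| Parasite | Bulky tag | Weakened kinase | Kinase is unnecessary |
| RNA probe | Capture tag | Extra binding | No specific target exists |
| ParM | Two inserts | Hindered folding or closure | Scaffold is unsuitable |

The chemist can attach the tag after the binding step, but a sensor must work with its fluorophores present. The student therefore needs a better position.

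She should choose the termini. A loop's acceptance of dyes is no promise that it will accept proteins. ParM's ends can produce more hits, probably because closure turns the fluorophores relative to each other. That advantage is an observation from one scaffold, which the analogies couldn't predict. She should screen all 25 combinations of five donors and five acceptors, native and circularly permuted, for opposing changes in the two emission peaks. Then she should try linkers of three, five and seven residues independently at each end.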